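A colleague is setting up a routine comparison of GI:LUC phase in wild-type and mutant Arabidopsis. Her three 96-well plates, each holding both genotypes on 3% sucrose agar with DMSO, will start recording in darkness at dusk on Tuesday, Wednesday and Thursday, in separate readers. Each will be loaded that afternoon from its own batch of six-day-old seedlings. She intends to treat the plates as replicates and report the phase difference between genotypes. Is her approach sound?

Each plate gets its own six-day-old seedlings on the afternoon its recording begins, and that makes the staggered starts sound.

Starts on successive days cause trouble when all the plates are loaded together and the later ones wait in the growth chamber. One to three extra light/dark cycles in the wells progressively weaken Arabidopsis rhythms in darkness, as seen with CCR2:LUC, and delay both that reporter and GI:LUC by roughly an hour per cycle. In her design, Thursday's seedlings are no older at the start than Tuesday's, and none spends an extra cycle in a well. Whether the effect comes from age or from the wells, it has no opportunity to arise.

She can follow her routine as it stands:

1. Entrain each batch on growth plates in 12 h light/12 h dark, under 100 μmol m^-2 s^-1 white light at 22°C, so that the seedlings share a dawn and dusk.
2. On the scheduled afternoon, move the six-day-old seedlings of both genotypes into the wells.
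3. Start that plate's recording at dusk, in darkness at 21°C.
4. Fit the traces by FFT-NLLS to obtain period, phase and relative amplitude error, expressing phase relative to that batch's last dawn.
5. Subtract the wild-type phase from the mutant phase within each plate, and summarize the three differences with their mean and uncertainty.

The Wednesday and Thursday plates need no phase correction, because a later calendar date adds nothing to their seedlings' history. If the mutant peaks consistently later than the wild type, she can read that in the ordinary way, as a difference between the lines under these conditions. She should run the three plates on the planned evenings and analyse them as replicates.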